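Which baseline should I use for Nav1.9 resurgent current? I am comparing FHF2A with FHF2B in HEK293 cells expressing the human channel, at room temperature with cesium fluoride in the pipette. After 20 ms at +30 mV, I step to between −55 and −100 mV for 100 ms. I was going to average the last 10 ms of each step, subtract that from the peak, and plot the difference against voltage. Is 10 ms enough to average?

No length of averaging will make that segment a valid baseline. It contains a current that takes tens of milliseconds to build and flows even without FHFs. FHF2A's resurgent current tops out about 2 ms after the step, before most of that buildup, so your subtraction would shrink it. Because the buildup varies with voltage, your curve could be distorted too.

Subtract leak only. Lay normalized FHF2A traces over the FHF2B ones, which should lack the quick hump. Choose a fixed time range that starts when the FHF2B tails are nearly over and stops ahead of the slow growth. Try starting at 4 ms, or sooner if you can, since that delay loses around a fifth of the peak at −70 mV. Plot 100 × (largest inward current in the range)/(transient peak near −30 mV). Avoid searching the full step, or FHF2B may appear to cause resurgence.

Graph the late current on its own. It should outlast a 1 s step and is probably window current. You can check that interpretation against activation × availability × driving force, using separate curves for each FHF.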